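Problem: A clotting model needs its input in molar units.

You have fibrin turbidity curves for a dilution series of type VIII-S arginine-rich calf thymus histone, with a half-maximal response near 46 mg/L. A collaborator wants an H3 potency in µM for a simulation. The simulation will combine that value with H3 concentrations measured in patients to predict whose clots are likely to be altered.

Remedy: Obtain the parameter from a new titration with recombinant or individually purified H3. The current curve describes mixed core histones. Despite its traditional association with H3, type VIII-S is likely to contain mostly H4 and H2 variants.

Dividing 46 by 15.3 gives about 3 µM, but this assumes that all the powder is H3. The correct relation is µM H3 = f × 46 / 15.3, where f is the H3 mass fraction. If f were 0.10, the wells would have held only 0.3 µM. Even that corrected concentration would not be an H3 potency, because the other histones could have produced the response. Either number could make the model flag the wrong patients.

Meanwhile, send your collaborator the value as 46 mg/L mixed core histones, with the lot number. Quote individual concentrations only after determining composition by LC-MS/MS and checking it against purified standards on a 15% SDS gel or quantitative blot. Tryptic analysis can undercount H3, and turbidity cannot reveal composition. Little is known about differences between lots, so test the bottle you actually used.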